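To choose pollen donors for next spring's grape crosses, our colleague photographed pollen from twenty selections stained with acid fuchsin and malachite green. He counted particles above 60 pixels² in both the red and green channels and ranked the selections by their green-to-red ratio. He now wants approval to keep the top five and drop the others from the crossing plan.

Recount with a separate green minimum before dropping any donor. Place it just below the smallest viable grain among the selections, and keep the red minimum low enough to include aborted grains. Some grapes shed small stained blobs from viable pollen, probably cytoplasm, which appear in green but not red. At 60 pixels², these may count as grains and consistently lift a mediocre donor into the top five. Confirm on the photographs that the higher limit removes blobs and spares whole grains, then choose parents from the new ranking.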